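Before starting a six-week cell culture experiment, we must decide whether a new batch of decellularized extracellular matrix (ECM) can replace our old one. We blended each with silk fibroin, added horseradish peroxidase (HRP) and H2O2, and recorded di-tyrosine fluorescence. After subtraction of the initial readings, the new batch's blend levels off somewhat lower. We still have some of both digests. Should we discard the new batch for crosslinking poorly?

The decision depends on what a plateau measures. Write a well's fluorescence as F(t) = A(t) + X(t), where A is background and X is newly formed di-tyrosine signal. Then

F(t) − F(0) = X(t) − [A(0) − A(t)].

This equals X only when the background holds steady. With HRP and peroxide, ECM background can decline for some ten minutes, and the decline grows with peroxide dose. Omitting peroxide removes that reaction, so such a control cannot measure it. Your new batch might simply lose more background.

To expose the loss, you need reacting ECM without silk's bright signal. Run each batch alone at its blend concentration, alongside silk and both blends, with equal reagent doses. Include HRP-free ECM for drift. Read before peroxide, directly after, and at intervals of five minutes or less. Use the first reading as F(0), or the second if dilution is appreciable.

An ECM trace turns upward when formation overtakes loss. Find that time, tmin, from each batch's averaged trace, and split each well's record into two quantities:

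D = F(0) − F(tmin)

E(t) = F(t) − F(tmin), for t ≥ tmin.

D is the net early drop, and E is the later gain. Crosslinks formed during the drop cannot be separated out.

For silk and blends, F(t) − F(0) gives S(t) and B(t). Plot each B(t) against its own S(t) + E(t). Agreement is not guaranteed, since silk could alter A by reducing the loss or alter X by linking to ECM. One signal cannot distinguish these, nor reveal the loss within a blend.

D thus serves only as a rough sensitivity allowance. Add each batch's D to its blend plateau. If the gap vanishes or reverses, it is unresolved and does not justify discarding the batch. Whatever the outcome, test gelation directly before committing cells.

Support for this approach is narrow, so verify the dip's origin by varying peroxide in ECM with and without HRP. If neither batch dips, your original subtraction stands.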